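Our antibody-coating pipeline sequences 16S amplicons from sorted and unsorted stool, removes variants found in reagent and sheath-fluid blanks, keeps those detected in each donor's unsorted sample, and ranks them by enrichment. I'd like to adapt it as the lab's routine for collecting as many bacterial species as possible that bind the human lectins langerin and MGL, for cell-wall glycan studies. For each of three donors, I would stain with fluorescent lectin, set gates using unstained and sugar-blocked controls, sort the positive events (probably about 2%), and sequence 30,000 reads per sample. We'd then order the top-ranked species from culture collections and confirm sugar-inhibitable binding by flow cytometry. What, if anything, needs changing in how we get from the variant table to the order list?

Since you will confirm every purchase by flow cytometry, a false candidate costs one strain and an assay, whereas a discarded binder is lost to the collection. The lectins could stick through their label or other non-sugar surfaces, but your sugar-blocked gates and final confirmation address that. Reagents and sheath fluid can contribute DNA to a small sorted sample, so the blanks remain useful.

Requiring detection in the unsorted sample also guards against contamination, but it imposes an abundance threshold too. If you sort 2% of events, a species whose cells all bind can be enriched about fiftyfold. One making up 0.002% of the stool community would then give about 30 of your 30,000 sorted reads, but only 0.6 expected reads in the unsorted sample. It would be missed there about 55% of the time, and you would discard it despite perfect binding. Three donors won't reliably rescue it, since rare species may occur in only one. That works directly against collecting as many species as possible.

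The same zeros affect ranking. They make enrichment infinite, while denominators of one or two reads make it very noisy. Thirty sorted reads against none is nevertheless good evidence of enrichment, whereas two against none is not, so the ranking needs to reflect the counts behind each ratio.

I would therefore drop the requirement for detection in unsorted stool and keep the blank filter. Within each donor, rank variants by a lower confidence bound on enrichment, using a method that accommodates zero counts. Because contaminants in the lectin preparation would now look like rare binders, make sure your reagent blanks include the lectins themselves. Then collapse variants to species where the sequence allows, pool candidates from any donor for each lectin, and order down that list, letting your binding assay decide which stay.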